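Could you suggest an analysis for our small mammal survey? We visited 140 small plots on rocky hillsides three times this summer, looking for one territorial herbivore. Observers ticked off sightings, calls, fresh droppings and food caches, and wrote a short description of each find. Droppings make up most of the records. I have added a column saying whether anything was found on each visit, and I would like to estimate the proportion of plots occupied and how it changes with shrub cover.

Fit an occupancy model in which every kind of sign has its own true and false detection probability. Your combined column believes every record, so old droppings judged fresh can inflate occupancy and flatten the shrub effect. Merely splitting the column will change little.

Start with the descriptions, and grade each find as ambiguous or unambiguous under fixed rules. Droppings can fall on either side: pellets still bound by mucus can confirm current use, while those that only look fresh cannot. Confident sightings also confirm. Calls remain ambiguous because the caller may be beyond the boundary.

For each plot, let occupancy be z ~ Bernoulli(ψ), with logit(ψ) depending on shrub cover. Model each visit's binary record of sign s as Bernoulli(z·p_s + (1−z)·f_s), where p is true detection and f is false detection. Unambiguous finds have f = 0 and force z = 1, which lets the model separate the rates.

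Fit by MCMC, check predictions for each sign, and refit with stricter grading. If confirmations are scarce, simplify the model and try different priors.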